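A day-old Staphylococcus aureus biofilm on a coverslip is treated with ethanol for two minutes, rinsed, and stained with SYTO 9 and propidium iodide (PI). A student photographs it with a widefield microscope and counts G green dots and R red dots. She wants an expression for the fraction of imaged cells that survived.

Let I intact cells have green interiors, while R damaged cells take up PI. Another H damaged cells have apparently lost their nucleic acids, leaving PI no target, but retain perimeter-bound SYTO 9 that PI cannot displace. Widefield blurs these rings into dots, so G = I+H.

Dividing the green fraction, (I+H)/(I+R+H), by the intact fraction, I/(I+R+H), gives an inflation of 1+H/I. Barring substantial extracellular PI staining, green therefore bounds survival from above, and red bounds damage from below.

Findings differ among laboratories, so measure H by structured illumination microscopy and test survival by plating.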